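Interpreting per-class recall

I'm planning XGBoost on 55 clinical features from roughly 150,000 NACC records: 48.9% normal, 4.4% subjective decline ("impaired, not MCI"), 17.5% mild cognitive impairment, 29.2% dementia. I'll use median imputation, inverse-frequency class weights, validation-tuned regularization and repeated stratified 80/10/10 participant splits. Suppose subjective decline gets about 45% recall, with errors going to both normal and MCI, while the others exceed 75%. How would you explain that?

The most likely explanation is that this category overlaps both normal cognition and MCI in your clinical features.

Rarity is a tempting explanation, but 4.4% still means about 6,600 records, with roughly 5,300 for training, which is ample for learning a distinct pattern in 55 features. Inverse-frequency weighting also gives the class equal total weight in the loss. With about 660 test records, sampling error is a few percentage points against a gap of at least 30.

"Impaired, not MCI" is a heterogeneous label for people judged neither normal nor to meet MCI criteria, and clinicians apply it differently. Errors falling on both sides fit that intermediate, loosely bounded group.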